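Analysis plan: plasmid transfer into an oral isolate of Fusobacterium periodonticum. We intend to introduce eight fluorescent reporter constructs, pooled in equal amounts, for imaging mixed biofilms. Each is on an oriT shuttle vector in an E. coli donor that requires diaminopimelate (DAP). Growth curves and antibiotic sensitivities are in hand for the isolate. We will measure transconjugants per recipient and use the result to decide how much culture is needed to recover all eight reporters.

A pilot will determine how to pretreat the recipient. Split at least three independent cultures into three portions each: untreated, 42°C for 15 minutes, and 12% (vol/vol) ethanol for 15 minutes. Wash every portion before adding donor. Mate anaerobically with DAP, then select without it.

Ethanol is the leading candidate because it can improve transfer into F. animalis roughly fourfold, whereas this heat treatment offers no clear benefit. Adopting heat shock by habit could therefore sacrifice most of the attainable colonies. The evidence is limited to one strain of another species, so all three conditions are needed here.

Count viable recipients before and after treatment. Report both transconjugants per recipient and total transconjugants per mating, and choose by the total, since killing recipients can inflate the ratio. Shorten or weaken the ethanol exposure if survival is poor.

Recovering k constructs with 95% probability requires about k × ln(20k) independent transconjugants, or 41 for eight. Provisionally assume the untreated F. animalis efficiency of 10^-8 to 10^-7, which implies 0.4 to 4 billion recipients. Revise this using the pilot, allowing extra for sibling colonies.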